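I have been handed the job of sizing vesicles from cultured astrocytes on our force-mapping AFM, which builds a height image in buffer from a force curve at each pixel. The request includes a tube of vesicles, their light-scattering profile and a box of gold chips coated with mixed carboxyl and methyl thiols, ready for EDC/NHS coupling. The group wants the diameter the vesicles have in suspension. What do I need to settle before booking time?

The surface comes first, since gentle probing cannot undo what attachment has done. I would instinctively avoid polylysine, yet these chips can catch fewer vesicles, flatten them more and roughly halve their volume-equivalent diameter. If rupture or selective capture is responsible, calculating from volume will not bring the missing material back. I will therefore coat mica with 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then vesicles, for 30 minutes each with PBS rinses. The evidence is thin, so I will check my sizes against the scattering profile, remembering that it overweights large particles.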